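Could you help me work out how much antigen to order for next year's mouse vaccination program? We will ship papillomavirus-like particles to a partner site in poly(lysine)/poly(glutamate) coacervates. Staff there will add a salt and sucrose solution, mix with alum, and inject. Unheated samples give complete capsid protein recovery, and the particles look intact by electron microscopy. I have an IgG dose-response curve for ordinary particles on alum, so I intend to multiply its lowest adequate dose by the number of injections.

Hold the order, because that dose will probably raise less IgG after coacervate storage. Intact particles still arrive with polypeptides that may obstruct epitopes or compete for alum. Even fully infectious virus can underperform this way. Extending that narrow evidence to your particles is tentative, and there is no established correction factor.

First, pilot unheated material at equal antigen and alum doses. Use ordinary particles in buffer, the same in release solution, the same with release solution and polymers, and coacervate-derived particles. Add a polymer-only group. Measure IgG against native particles and calculate the coacervate-to-ordinary geometric mean ratio. Keep your dose only if the lower confidence limit exceeds your predefined margin.

Alongside this, compare antibody binding in solution and measure alum adsorption as 1 − (supernatant antigen / total antigen), using an alum-free blank for sedimenting droplets.

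If the response falls short, test polymer removal before adding alum, since extra formulation also brings extra polymer. That fix is unproven. Base your purchase on a new dose-response curve for the final process.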